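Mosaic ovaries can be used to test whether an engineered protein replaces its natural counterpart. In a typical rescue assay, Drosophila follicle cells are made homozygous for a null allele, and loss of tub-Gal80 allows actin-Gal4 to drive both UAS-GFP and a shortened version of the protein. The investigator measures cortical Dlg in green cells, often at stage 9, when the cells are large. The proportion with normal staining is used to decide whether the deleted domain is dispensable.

A normal green cell demonstrates rescue only if it is mutant. In chambers that have reached stage 6, GFP may also appear in cells that retain Gal80, probably because the driver exceeds what Gal80 can inhibit. These cells also retain a working copy of the gene. Counting them can make an inactive construct seem partly functional.

**Choose the stage first.** Wherever the phenotype allows, compare clones with and without the construct before stage 6. This is the most valuable precaution.

**Genotype older cells separately.** Place a ubiquitin-driven nuclear RFP on the Gal80 chromosome arm, so that true mutants lose red fluorescence regardless of Gal4 activity.

**Protect the tissue.** Mechanical injury can remove nuclear markers along with Dlg, aPKC, Crumbs or Par-6, producing apparent unrescued clones. Such cells often look healthy and keep Armadillo and Bazooka. Draw ovarioles apart with needles, and pipette only fixed material, through 1000 µl tips.

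**Inspect each candidate.** Gentle handling does not prevent all injury. Look for a brighter twin spot, disregarding the naturally bright polar and stalk cells. Be suspicious of residual marker or dimmed adjacent nurse cells. Reject patches with condensed DNA and diffuse nuclear signals, although this may miss some damage. Ovaries unable to form clones, prepared identically, show what handling alone produces.

**Measure the background.** The stage boundary rests on sparse observation and is not established for other drivers or tissues. At each stage, record the green fraction L in matched animals lacking FLP and G in experimental animals, holding temperature, staining and imaging constant. Estimate the mutant fraction as m = (G − L)/(1 − L). Then f = 1 − m/G approximates the share of green cells that would look rescued even with a useless construct. This assumes equal leakage and labelling of every mutant.

**Judge the construct.** Conclude that it rescues at stage 9 only if independently identified mutants fare better with it than without it.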